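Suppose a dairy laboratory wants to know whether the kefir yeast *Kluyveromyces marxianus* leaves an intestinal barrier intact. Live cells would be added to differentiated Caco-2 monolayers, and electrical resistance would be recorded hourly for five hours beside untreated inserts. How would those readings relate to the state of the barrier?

Resistance reflects everything that impedes ions, possibly including settled yeast, so it need not track junction integrity. Indeed, baker's yeast and *Candida albicans* raise it on Caco-2 for about six hours, even while high-dose *C. albicans* opens junctions.

Dye accumulating below the cells measures passage directly. Subtracting starting fluorescence and scaling to yeast-free controls gives 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), with leaks reliably exceeding 100. Leakage lags damage, so the early hours need imaging.

For the kefir yeast, therefore, add Lucifer Yellow apically at 1 mg/mL, follow basal fluorescence, F, for at least seven hours, and stain ZO-1 at two.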